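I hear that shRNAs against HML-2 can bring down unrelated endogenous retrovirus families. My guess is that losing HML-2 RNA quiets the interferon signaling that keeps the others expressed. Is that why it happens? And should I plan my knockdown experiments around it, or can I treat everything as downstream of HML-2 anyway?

Plan around it. In THP1 cells, one env hairpin pool, and possibly others, lowers families including HERV9NC, HERVK3 and HERV4, with or without irradiation. It does so although a search allowing one mismatch calls both hairpins specific.

Your explanation is plausible, but it has not been demonstrated. The hairpins might instead silence those families, or a host regulator of them, through partial matches. You therefore cannot assume that everything lies downstream of HML-2.

Take the cDNA you use to confirm knockdown and assay about five other expressed families, including distant ones. Compare with control shRNA in three biological replicates, both resting and stimulated. Include reactions without reverse transcriptase, and verify that the primers do not pick up HML-2. In another cell line, the effect is an open question that the same panel can address.

If the confidence intervals exclude a meaningful drop, claim specificity among those families. If any fall, test the hairpins singly and favor one that silences HML-2 equally well while sparing the rest. Until the panel holds steady, attribute your phenotype to the shRNA treatment.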